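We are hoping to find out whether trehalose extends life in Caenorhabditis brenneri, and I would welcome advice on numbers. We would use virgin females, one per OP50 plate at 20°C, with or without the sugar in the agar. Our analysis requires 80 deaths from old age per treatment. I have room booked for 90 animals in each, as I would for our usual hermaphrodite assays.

Book room for about 200 per treatment, and run a small pilot before filling it. Your allowance of 90 works when nine in ten animals die of old age, which may not hold for females without sperm.

The warning comes from C. elegans fog-2(q71) females on OP50 at 20°C. Over half are lost to vulval rupture when unmated, while a brief mating leads to about half dying from internally hatched eggs. Either way, only 40–45% die of old age. Borrowing the lower figure gives 80 / 0.40, or 200.

Even in that strain, findings differ across labs, and you are changing both species and diet. Follow about 30 treated and 30 control virgins until death, noting when and how each dies. Then divide 80 by each treatment's fraction of old-age deaths and add a buffer for the pilot's imprecision.

In the full assay, report losses by treatment and analyze survival both with ruptures excluded and with them counted, since excluding them selects which animals you describe. Hold the larger booking until your pilot sets the final number.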